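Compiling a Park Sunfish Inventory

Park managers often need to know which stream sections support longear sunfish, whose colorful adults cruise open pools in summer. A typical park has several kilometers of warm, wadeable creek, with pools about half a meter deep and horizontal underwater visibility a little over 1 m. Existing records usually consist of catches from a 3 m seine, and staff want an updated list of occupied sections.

Begin with snorkeling. Cover 100 to 200 m sections in daylight, heading upstream at about 2 m per minute, on at least two dates. Slight cloudiness is no reason to prefer the seine, since it impairs both methods, and moderate depth benefits only the observer. For open-water minnows and bass, snorkeling often doubles or triples detections and can retain an advantage near 1 m visibility. Extending this to longear sunfish is an extrapolation, so snorkel and then seine several sections, and compare how often each method finds them.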